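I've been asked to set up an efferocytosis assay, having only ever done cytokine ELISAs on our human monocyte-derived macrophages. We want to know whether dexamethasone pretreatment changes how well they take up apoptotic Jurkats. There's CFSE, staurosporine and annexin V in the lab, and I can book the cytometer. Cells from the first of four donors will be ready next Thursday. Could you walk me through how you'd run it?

Feed CFSE-labelled apoptotic Jurkats to the macrophages, then measure the percentage of macrophages that turn green. Dexamethasone should increase it.

Before Thursday, treat Jurkats with 1 µM staurosporine for 2, 3 and 4 h. Pick a time giving roughly 60% or more annexin V positive cells, with under 20% taking up a viability dye. Use calcium-containing binding buffer, and unlabelled cells if your annexin is FITC.

For each donor, I'd do the following:

- Treat about 200,000 macrophages per well in a 24-well plate with 100 nM dexamethasone or matched vehicle for 24 h, in triplicate.
- On the assay day, label Jurkats with 1 µM CFSE in PBS for 10 min at 37°C. Quench with complete medium, wash, and induce apoptosis.
- Wash the Jurkats three times so staurosporine doesn't carry over, then recount.
- Replace the macrophage medium and add three Jurkats per macrophage for 45 min at 37°C.
- Wash three times with cold PBS and lift with Accutase, scraping gently if needed.
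- Fc block, then stain with CD11b-APC and a viability dye for 20 min on ice. Collect 10,000 live, single CD11b positive cells.

Include unfed macrophages for each treatment to set the CFSE gate, plus single stains for compensation. CFSE also detects Jurkats stuck to the outside, so run each treatment with 10 µM cytochalasin D, added 30 min before feeding and kept in, and subtract that background. Feeding on ice will do if you have none. If background stays high, switch to pHrodo-labelled Jurkats, which brighten after engulfment.

With the first donor, also try ratios of 1:1 and 5:1 if cells allow. Around 20 to 40% uptake with vehicle leaves room to see an increase. Keep one serum lot throughout, because serum supplies the protein S that supports dexamethasone-enhanced uptake.

Average the triplicates and analyse the four donors as pairs, since their baselines will differ. Order any missing antibody, Fc block, viability dye and cytochalasin D now.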